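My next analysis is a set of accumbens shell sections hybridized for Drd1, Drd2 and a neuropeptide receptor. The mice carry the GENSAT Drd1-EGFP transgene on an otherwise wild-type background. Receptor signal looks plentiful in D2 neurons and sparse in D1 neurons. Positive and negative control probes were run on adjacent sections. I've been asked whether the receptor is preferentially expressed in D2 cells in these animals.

Can I compare the two populations directly within each section? I would hesitate if this were a floxed gene under GENSAT Drd1-Cre. That driver can remove the mRNA from most shell D2 neurons along with the intended D1 neurons, so the supposedly spared cells need checking against Cre-negative animals. A germline null would then show how much leftover signal was background.

These mice carry only an EGFP reporter, though. There is no recombinase and no floxed allele, so nothing has been excised from either population. The ordinary comparison answers the question, and I have no retention to estimate.

I'll confirm RNA quality with the positive control, set thresholds using the negative control, and classify neurons by Drd1 and Drd2 with the receptor channel hidden. Then I'll calculate the receptor-positive fraction and dots per cell for both types in each mouse. I'll compare them as paired measurements, with the mouse as the replicate. If D2 values are consistently higher, I'll report preferential expression of the receptor mRNA in D2 neurons.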